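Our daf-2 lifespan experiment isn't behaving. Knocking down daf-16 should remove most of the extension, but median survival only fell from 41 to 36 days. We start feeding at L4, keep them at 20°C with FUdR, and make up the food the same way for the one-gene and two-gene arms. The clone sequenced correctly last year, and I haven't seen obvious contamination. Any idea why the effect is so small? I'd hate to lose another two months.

My best bet is weak daf-16 knockdown. Starting at L4 with FUdR at 20°C should work, since daf-16 is needed in adulthood for this extension. I'd consider these causes, in order:

- Mixing may be diluting the RNAi. If your two-gene arm is daf-2 plus daf-16 bacteria, each is at half dose, and the remaining DAF-16 can still extend life. Halving the dose can remove most of an effect when knockdown is near a threshold, though daf-16 may not behave that way, so test the food as below. If daf-2 alone is undiluted, even your five-day drop could just reflect less daf-2 RNAi. Match cultures by OD and compare daf-2 plus vector against daf-2 plus daf-16. Better still, feed undiluted daf-16 to daf-2(e1370). If you already do that, move to the next two causes.
- Induction may be poor or fading over the long assay. Use plates under two to three weeks old with 1 mM IPTG and carbenicillin, and transfer to freshly induced lawns at least weekly. Add FUdR after the lawn has grown, since it inhibits bacteria.
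- The working stock may have changed since last year. Restreak from the freezer and sequence the colony you'll use.

Before committing two months, spend a week testing the exact food. Put a DAF-16::GFP strain such as TJ356 on vector, undiluted daf-16 and your mixture, and compare intestinal fluorescence after two to three days, ignoring the neurons, which resist feeding RNAi. Loss only with undiluted food implicates mixing. If neither works, a parallel unc-22 control separates the rest, with twitching progeny pointing to the clone and no twitching to the plates. Without a reporter, use qPCR for the DAF-16 target sod-3, which should fall clearly relative to daf-2 alone.

If knockdown stays partial, start daf-16 feeding at L1, raising e1370 at 15°C until L4 to avoid dauers. The surest fallback is the daf-16(mu86) null, either on daf-2 RNAi or as the double mutant with e1370. I'd include it in the next run anyway, along with wild type on vector and 80 to 100 worms per arm, so you can see what full suppression looks like.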